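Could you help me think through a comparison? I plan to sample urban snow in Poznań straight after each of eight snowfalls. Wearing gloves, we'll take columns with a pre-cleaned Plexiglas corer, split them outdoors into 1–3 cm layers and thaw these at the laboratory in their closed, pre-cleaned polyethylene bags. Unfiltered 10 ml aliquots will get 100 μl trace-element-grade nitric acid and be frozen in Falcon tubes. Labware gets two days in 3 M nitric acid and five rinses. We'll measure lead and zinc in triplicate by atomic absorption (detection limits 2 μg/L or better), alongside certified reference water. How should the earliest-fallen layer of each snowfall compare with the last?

Let's draw the column with the earliest snow at the bottom. Falling flakes sweep up particles carrying lead and zinc, so later snow generally falls through cleaner air, although city emissions keep replenishing it.

Layer sampling comes from deep, cold snowpacks, where deposits stay ordered and well clear of soil. Do we have that? Prompt collection leaves little time for melting or dry deposition, so the order should survive. But a Poznań snowfall may be only a few centimetres deep. We need at least two fresh layers, and a clean board laid beforehand would separate them from soil or old snow.

Could air, bags or handling supply the metals? To reverse the pattern, they would have to add roughly micrograms per litre preferentially to the upper layers. Contamination that would swamp polar snow is usually minor against urban levels, roughly a few μg/L of lead and tens of zinc. With cleaned equipment and closed bags, such a bias is unlikely.

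So we expect the earliest-fallen layer to hold more lead and zinc than the last on average, with exceptions when wind or emissions change. Zinc should show this more clearly, because lead in late snow may approach our detection limit.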